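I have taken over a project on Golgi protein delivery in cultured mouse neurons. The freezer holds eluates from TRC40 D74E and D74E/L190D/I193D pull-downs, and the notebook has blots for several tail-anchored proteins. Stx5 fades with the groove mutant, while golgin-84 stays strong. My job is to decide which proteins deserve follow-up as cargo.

Most people would cross off golgin-84 as sticky. But those aspartates can change which segments the groove accepts, and human golgins with a central transmembrane histidine stay bound. I will check the mouse segments for that residue, since backup pathways do not predict retention. Then I will add D74E/L190K/I193K and compare client-to-bait ratios with D74E. Loss only with lysines would suggest charge-sensitive groove binding, while retention with both would suggest another mode. The histidine's role is unproven, so I will mutate it too. Golgin-84 stays on my list.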